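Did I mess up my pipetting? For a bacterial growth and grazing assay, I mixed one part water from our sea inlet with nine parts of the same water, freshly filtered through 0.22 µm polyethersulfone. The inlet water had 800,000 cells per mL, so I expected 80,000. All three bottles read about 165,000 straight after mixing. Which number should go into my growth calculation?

Counts like yours arise because roughly a tenth of coastal prokaryotes pass these filters, mainly small cells from a different mix of taxa. Expect N × [D + (1 − D) × f], with N the inlet count, D the unfiltered fraction and f the fraction passing. Assuming f = 0.12 gives about 166,000, so your pipetting looks fine. Passage varies, so check it by dividing a filtrate count by the inlet count. Use your measured 165,000 as N₀ in ln(Nₜ/N₀)/t. Using 80,000 would add about 0.7 per day over 24 hours and inflate grazing too.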